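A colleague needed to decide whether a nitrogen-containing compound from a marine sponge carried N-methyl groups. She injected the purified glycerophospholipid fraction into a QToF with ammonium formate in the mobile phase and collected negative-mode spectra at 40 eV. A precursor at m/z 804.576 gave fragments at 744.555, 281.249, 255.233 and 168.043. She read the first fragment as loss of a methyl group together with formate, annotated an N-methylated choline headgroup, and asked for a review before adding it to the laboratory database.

Her interpretation is sound. The question for a reviewer is whether the departing carbon could have come from something other than an existing methyl group. That happens with pyrroloiminoquinones, which also occur in sponges. In positive-mode spectra near 40 eV, their core apparently rearranges and gives up •CH₃ or CH₄ even in compounds that have no methyl group. For those alkaloids, an assignment needs formulas and shifted core fragments, or reference spectra.

This sample is a purified glycerophospholipid fraction, so that ring system is absent. In a phosphatidylcholine formate adduct, formate takes a methyl group from the quaternary nitrogen and leaves as methyl formate. The loss is a well-established sign of the headgroup, and the routine checks are enough.

1. Confirm that the precursor and fragments elute together and are missing from the blank. This guards against a second lipid in the isolation window.

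2. Calculate the neutral loss. Subtracting 744.555 from 804.576 gives 60.021 Da, which agrees with methyl formate at 60.0211 Da.

3. Check the headgroup fragment. The ion at m/z 168.043 fits demethylated phosphocholine, as expected after that loss.

4. Assign the fatty acid anions. The peaks at m/z 255.233 and 281.249 fit chains of 16:0 and 18:1, respectively.

5. Check that the pieces account for the precursor. A phosphatidylcholine with those chains has a neutral mass of 759.578 Da, and its formate adduct falls at m/z 804.576.

6. Enter the compound as PC 16:0_18:1, recording the adduct and collision energy. The underscore leaves the chain positions open, and this spectrum does not locate the double bond.

Once the elution and blank check is complete, the entry can go into the database. She can cite demethylation as evidence for the N-methylated headgroup, just as she proposed, without any further experiment to establish where that carbon came from.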